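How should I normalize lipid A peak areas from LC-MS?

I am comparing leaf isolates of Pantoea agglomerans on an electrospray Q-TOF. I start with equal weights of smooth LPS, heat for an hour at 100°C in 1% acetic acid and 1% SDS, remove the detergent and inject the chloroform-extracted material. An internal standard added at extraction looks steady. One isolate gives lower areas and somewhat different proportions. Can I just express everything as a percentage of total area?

Percentages will only help once you know the hydrolysis finished. Uncleaved smooth LPS largely stays out of the chloroform, so your instrument sees just the liberated portion, which may be unrepresentative. Your internal standard cannot reveal this. Even within a species, an isolate may demand several times more acid, detergent and heating. This is only thinly documented, so test your own samples.

For every isolate, put equivalent amounts of starting LPS and unextracted hydrolysate on SDS-PAGE and silver-stain. Include a reliably cleaving strain and a 10% load of starting material. A leftover O-antigen ladder darker than that lane means cleavage is below about 90%.

For any failure, try acid and SDS at 2% apiece, followed by 4% if required, pulling aliquots each hour for four hours at 100°C. Choose the least treatment that erases the ladder, and leave the other isolates' protocol alone.

Next, cross-check an independent LPS extraction using 1 M acetic acid for 1.5 to 4 hours at 100°C. Watch for losses of 80 Da, 131 Da or acyl chains, and expose a cooperative isolate to both strengths to identify acid damage. Then normalize.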